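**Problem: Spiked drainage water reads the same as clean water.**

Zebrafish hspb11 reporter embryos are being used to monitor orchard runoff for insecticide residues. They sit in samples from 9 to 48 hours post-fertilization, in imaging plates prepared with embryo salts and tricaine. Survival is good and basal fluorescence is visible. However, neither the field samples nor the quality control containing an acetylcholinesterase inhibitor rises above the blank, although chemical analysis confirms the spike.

Adding anesthetic at plate setup is a common convenience, but it blocks the muscle hyperactivity that this reporter appears to detect. Contaminated water can therefore look clean. Even a mild heat control fails if tricaine is present just while warming.

**Remedy:** Repeat the exposure without anesthetic, confirm extra twitching in the spiked wells, and add tricaine only when ready to image. Divide each sample's mean trunk fluorescence by that of an identically handled blank. Run a spike and blank with tricaine alongside. Induction confined to the unanesthetized pair points to the anesthetic as the fault.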